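A lipid head group stands less than about 1.5 nm above the membrane on which it is spotted. Applying bulky blocking protein first can weaken or erase a test protein's binding, possibly by burying those heads. Any probe can likewise report scarcity when its target is merely out of reach.

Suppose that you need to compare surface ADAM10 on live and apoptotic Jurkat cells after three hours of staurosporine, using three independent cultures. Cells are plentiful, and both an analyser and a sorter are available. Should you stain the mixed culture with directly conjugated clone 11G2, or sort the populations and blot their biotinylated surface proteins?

The first route depends on reaching one site beside a membrane that differs between groups. That site corresponds to the lipid head, and the apoptotic membrane to the blocker, so dying cells could look falsely depleted. Here the suspected cover belongs to the cell, and reordering reagents won't avoid it.

Clone 11G2 loses nearly all staining on apoptotic T cells despite increased ADAM10-dependent shedding, probably because exposed phosphatidylserine draws its epitope down to the membrane. It cannot compare abundance unaided, so take the second route.

1. Sort intact annexin V-positive and annexin V-negative cells, confirming caspase status in aliquots.
2. Label equal numbers on ice with membrane-impermeant biotin, keeping a no-biotin control.
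3. Quench, lyse and capture with streptavidin.
4. Blot under denaturing conditions, check that a cytosolic protein is absent from the captured material, and compare mature ADAM10 bands.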